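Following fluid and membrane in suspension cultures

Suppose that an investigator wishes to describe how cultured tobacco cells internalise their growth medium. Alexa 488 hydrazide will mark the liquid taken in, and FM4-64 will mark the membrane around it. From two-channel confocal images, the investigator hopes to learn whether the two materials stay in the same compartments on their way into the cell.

Because every droplet enters wrapped in membrane, a brief joint pulse seems certain to label each fluid-containing endosome twice. In practice it need not. In internodal cells of the alga Chara australis, ten minutes at room temperature and a 20 to 30 minute chase leave more than 40% of Alexa-positive endosomes without detectable FM4-64. A long cold load with a longer chase brings that figure below 10%. Incomplete overlap between FM dyes and other endocytic markers occurs in other organisms too, but this remedy is established for these two dyes in the endoplasm of Chara branchlet internodes. For tobacco, it is the starting procedure, and the gain must be checked.

Begin by incubating the cells for 45 minutes on ice with 2 mM Alexa 488 hydrazide and 10 µM FM4-64. Wash them, transfer them to room-temperature medium for about 40 minutes, and image both channels. In Chara, internal Alexa puncta emerge only during this warm period. For each cell, express the double-labelled puncta as a percentage of all Alexa-positive puncta. Treat intensity correlation as a different measurement, since shared location does not require proportional brightness.

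To check the gain, load two further portions of the same culture at room temperature, one for 10 minutes and one for 45. Wash, chase and image them exactly like the chilled portion. Count the puncta bearing only Alexa and those bearing only FM4-64 in each cell. A difference between the warm portions reflects loading time, while a difference between the 45 minute portions reflects temperature.

Unequal retention of the dyes in the wall is one proposed cause of the mismatch, although longer labelling may help simply by exposing faint membrane signals. Nor does high overlap exclude sorting, because chilling may change traffic. The investigator should therefore begin with the cold load and its two warm controls, and make no claim of separate pathways from the brief pulse alone.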